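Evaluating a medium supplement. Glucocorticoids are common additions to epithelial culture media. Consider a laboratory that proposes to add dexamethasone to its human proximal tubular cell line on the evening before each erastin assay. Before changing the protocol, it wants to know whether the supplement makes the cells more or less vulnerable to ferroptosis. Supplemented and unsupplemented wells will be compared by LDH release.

The answer can depend on when the medium is sampled. In one such line, cells given dexamethasone show greater death than vehicle controls 16 h into erastin exposure, but less by 24 h. An investigator who assumes that the early excess persists will miss the protection, while one who samples only late will miss the sensitization.

Prepare early and late wells from a single plating. Apply 1 µM dexamethasone or vehicle for 16 h, followed by 5 µM erastin. Sample at the onset of killing and again when vehicle wells show extensive death, taking 16 h and 24 h as starting choices. Divide released LDH by the total after lysis and multiply by 100. Include erastin-free wells, verify rescue by 1 µM ferrostatin-1 and separately by 50 µM deferoxamine, and perform three independent platings.

Where no reversal appears, sample once more, going earlier if protection was the only finding and later otherwise. The laboratory should record the supplement's effect for each exposure time and keep its present medium until it has those comparisons.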